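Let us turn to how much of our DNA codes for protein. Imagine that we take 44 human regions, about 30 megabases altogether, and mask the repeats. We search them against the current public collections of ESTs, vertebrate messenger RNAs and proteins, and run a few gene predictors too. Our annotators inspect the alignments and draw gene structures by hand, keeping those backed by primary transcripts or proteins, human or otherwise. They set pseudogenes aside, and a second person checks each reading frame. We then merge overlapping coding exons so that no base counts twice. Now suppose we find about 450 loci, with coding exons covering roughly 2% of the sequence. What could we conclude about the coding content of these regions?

What does this 2% actually respond to? I am counting bases in reading frames supported by a recognisable transcript or protein. That comes to about 600 kilobases, or 1.3 kilobases per locus, which is a sensible size for a coding sequence of roughly 440 amino acids.

Could I get that signal without real coding genes? Pseudogenes align well to proteins, and noncoding transcripts contain chance reading frames. But if these regions coded for nothing, I would expect mostly broken gene copies and short, poorly conserved frames, rather than hundreds of long frames continuing across splice junctions. Masking repeats, setting pseudogenes aside and checking frames deal with most of this, and a few mistaken loci would barely move the total.

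I am more tempted to worry about what is hidden. A gene expressed rarely or briefly might have no database transcript, and I would reject it even if a predictor found it. How much would I have to miss? Reaching 3% would take another 300 kilobases, or roughly 225 average genes. Each would have to lack both usable human transcripts and recognisable support from relatives in our own or other species. That is plausible for some short or rapidly evolving genes, and for scattered alternative exons, but unlikely for half as much again as I have found. A long list of unsupported predictions would not persuade me otherwise, because predictors readily assemble false exons from this much DNA. Even missing a tenth of the coding sequence would only take me to about 2.2%.

I would therefore conclude that these regions contain about 450 supported loci and that roughly 2% of their sequence codes for protein, probably a slight underestimate. The great majority is noncoding, which does not tell me whether it has other functions. Extending the figure to the whole genome would depend on how the regions were chosen.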